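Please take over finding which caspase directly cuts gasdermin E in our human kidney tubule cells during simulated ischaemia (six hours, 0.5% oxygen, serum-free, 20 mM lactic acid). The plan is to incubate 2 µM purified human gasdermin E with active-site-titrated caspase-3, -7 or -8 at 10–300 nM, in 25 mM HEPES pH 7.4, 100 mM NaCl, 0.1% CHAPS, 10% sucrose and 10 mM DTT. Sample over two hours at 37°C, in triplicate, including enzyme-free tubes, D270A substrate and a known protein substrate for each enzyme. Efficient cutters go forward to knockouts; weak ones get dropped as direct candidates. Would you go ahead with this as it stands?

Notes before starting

Anything I drop here never reaches a knockout, so false negatives are my main worry. Dead enzyme is covered by the titration and the known substrates. Caspase-8 can lose activity as its dimers dissociate on dilution, but the range reaches 300 nM and its positive control would reveal that. Cutting by a contaminant or at another site should show up in the enzyme-free and D270A tubes. I'm content with those.

Is 2 µM substrate misleading? It may exceed the cellular level, but a thirtyfold enzyme range with time courses should still separate efficient from poor cleavage. Whether an efficient enzyme is actually active in tubule cells is something the knockouts will address.

The buffer bothers me more. The cells spend six hours hypoxic in 20 mM lactic acid, enough to consume much of the bicarbonate in ordinary medium, and nothing says it is neutralised. Lactate enters with protons while glycolysis adds more acid, so the cytosol could plausibly sit in the mid to high sixes. My tubes would be at 7.4, near the caspase optimum. If acid slowed all three equally, the ranking would survive, but I can't assume that. Their pH profiles differ, and protonation could alter recognition of the acidic cleavage motif or exposure of the gasdermin E linker. Caspase-3 is the expected winner at 7.4, yet a weak cutter there might become competitive in acid. Every planned control could pass without revealing this, because all are run at the same pH.

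So I won't run it quite as written. I'll measure cytosolic pH during the ischaemia treatment with a calibrated ratiometric probe, without letting the cells reoxygenate. Then I'll run the panel, controls included, at that pH alongside 7.4, using a MES and HEPES mixture at matched ionic strength. Only enzymes that are weak under both conditions get dropped. I think acidification is likely and a changed ranking less likely than not, but plausible enough that I won't discard a candidate without looking.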